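When repeated simulations of a ring-shaped peptide settle on one shape, it is tempting to call them converged. They may all be trapped, however, because escape requires neighbouring backbone angles to flip together, and none runs hot enough.

Similarly, a bead that keeps pulling one way along a microtubule seems to carry one kind of motor. After tumbling it may reverse, probably because different motors now reach the track. Each apparent certainty depends on something the repeats never changed.

**Exercise**

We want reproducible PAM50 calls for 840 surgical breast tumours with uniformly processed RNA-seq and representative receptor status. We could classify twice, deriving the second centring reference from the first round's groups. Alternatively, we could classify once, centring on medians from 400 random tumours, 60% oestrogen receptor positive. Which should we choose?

**Solution**

Classifying once freezes the reference subset, much as the simulations keep their barrier and the bead its orientation. Its size is falsely reassuring. Many tumours have two almost equal centroid correlations, so another 400 would change about 5% of calls.

Choose two rounds, which brings this down to about 1%. Use the median reference for preliminary labels. Over the entire cohort, calculate each gene's mean log2 expression per subtype, then average those means without weighting by subtype size, dropping Normal-like if rare. Recentre the original values on that average and reassign. Then give the analysis its tumble: restart from ten random subsets, check pairwise agreement and mark tumours that still move.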